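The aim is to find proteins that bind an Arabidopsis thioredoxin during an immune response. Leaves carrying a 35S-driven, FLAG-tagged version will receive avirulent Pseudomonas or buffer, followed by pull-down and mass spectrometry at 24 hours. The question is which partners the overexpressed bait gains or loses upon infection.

The natural first move is to confirm the bait in healthy leaves and compare partner signals directly. But recovered partner is roughly recovered bait multiplied by partner bound per bait. A change in bait supply can therefore mimic altered binding.

Supply cannot be assumed constant. Within a day or so of Pseudomonas infiltration, 35S products in Arabidopsis leaves can be lower, unchanged or higher, and findings vary by laboratory for reasons still unknown. Native thioredoxin may also be induced and compete for partners.

It follows that you need both forms measured in the infected input. Harvest line and wild type, infected and mock, at 14 to 20 hours and at 24 hours, from three or more plants each. Blot against thioredoxin itself, since FLAG misses the native pool, and normalise to total protein. Divide the infected line's summed bands by the infected wild-type band.

Describe the bait as overexpressed only if that ratio is clearly above one, and rank partners by their signal per unit of recovered bait.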